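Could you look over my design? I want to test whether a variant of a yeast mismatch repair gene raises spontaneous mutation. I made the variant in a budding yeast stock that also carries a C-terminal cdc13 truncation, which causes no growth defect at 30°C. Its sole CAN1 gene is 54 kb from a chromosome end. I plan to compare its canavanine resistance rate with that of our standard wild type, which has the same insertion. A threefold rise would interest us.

Your background alone could produce that rise. Even with normal doubling times, weak capping can leave some cells with highly mutable single-stranded tracts longer than 70 kb. Allow for about a fourfold increase at your position, tapering to nothing near 90 kb. That expectation comes from only one allele and arm, so build in these checks.

1. Most importantly, make all four genotypes: wild type, repair variant alone, cdc13 alone and the double mutant. Judge the variant against the strain with the same CDC13 allele.
2. Make a parallel set with the only CAN1 copy well past 90 kb.
3. Hold stocks at 23°C, expand at least twelve cultures each at 30°C, and select at 23°C. Add cultures to resolve twofold effects.
4. Calculate rates from μ = f/ln(Nμ), using mutant frequency f and final cell number N, and compare medians with 95% confidence intervals.
5. In the cdc13 single mutant, score Ddc1 foci and see whether deleting REV3 removes the excess.

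A general repair defect should also appear at the internal site and with intact capping.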